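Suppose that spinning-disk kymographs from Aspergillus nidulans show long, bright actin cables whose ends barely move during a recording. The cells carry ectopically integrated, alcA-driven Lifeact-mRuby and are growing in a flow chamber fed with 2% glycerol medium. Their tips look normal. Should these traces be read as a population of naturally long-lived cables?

**Likely cause:** Too much Lifeact stabilizes cables. On glycerol this happens with mRuby as well as GFP fusions, and cables can slow about sixfold even in normal-looking tips.

**Action:** Regrow overnight at 28°C in minimal medium containing 2% threonine plus 0.01% glucose, and feed the chamber with the same mixture. It gives lower expression than glycerol, so expect much dimmer cables. It largely restores dynamics in a Lifeact-GFP strain and is the starting point for yours, though the glucose may need tuning. If cables become faster and shorter, attribute the original traces to the probe and use the dimmest trackable condition.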